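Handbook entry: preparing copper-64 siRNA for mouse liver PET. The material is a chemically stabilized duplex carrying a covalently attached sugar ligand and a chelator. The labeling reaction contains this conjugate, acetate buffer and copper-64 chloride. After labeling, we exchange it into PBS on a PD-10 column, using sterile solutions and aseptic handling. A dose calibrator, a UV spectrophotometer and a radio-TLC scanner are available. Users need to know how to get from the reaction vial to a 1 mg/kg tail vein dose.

Calculate the dose directly from the pooled column fractions.

Extra care is needed when siRNA is held in nanoparticles by attraction to a polycation. Desalting those particles into PBS can create micron-sized aggregates that may lodge in the lungs, so that kind of pool is passed through a 0.22 µm PVDF filter and assayed afterward. This reaction contains no polycation or particles. The conjugate is a dissolved molecule, and the ordinary procedure applies.

1. Equilibrate the column with about 25 mL of sterile PBS. This removes the storage solution and ensures that the product emerges in an injectable buffer.
2. Load the reaction and elute with PBS, collecting fractions of about 0.2 mL. Small fractions help separate the early conjugate peak from the later small molecules.
3. Measure the activity and the absorbance at 260 nm of each fraction. Coinciding peaks show that the copper is traveling with the RNA.
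4. Pool the richest coinciding fractions, about 1 mL in total. Including the tails would dilute the dose for little gain.
5. Check the pool by radio-TLC against the protocol's purity limit, because unbound copper also accumulates in the liver and would confuse the images.
6. Measure the pool's RNA concentration and activity per milliliter, and record the time. The column dilutes the sample, so the stock concentration no longer applies.
7. Calculate injection volume as dose per kilogram × body mass ÷ pool concentration. At 0.25 mg/mL, for example, a 0.025 kg mouse needs 0.10 mL. Confirm that the volume is permitted and will carry enough activity at scan time.
8. Complete the usual appearance and sterility requirements, then inject. Count the syringe before and after so that uptake can be expressed against the activity actually delivered.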